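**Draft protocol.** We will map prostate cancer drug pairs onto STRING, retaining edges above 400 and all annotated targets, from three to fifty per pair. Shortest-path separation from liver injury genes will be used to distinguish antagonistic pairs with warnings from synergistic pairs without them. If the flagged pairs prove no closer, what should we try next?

**Comments.** The inputs differ in a property that may enter the score uninvited, which can distort any group comparison. A microscope that senses height with a hovering pipette overstates weakly charged layers on highly charged supports, because charge changes the gap beneath it.

Target count or centrality might do that here, making useful pairs look dangerous. Whatever the reason, synergistic, unflagged pairs tend to be closer to both disease and toxicity genes. Distance therefore shouldn't be read as risk, and correcting it may not restore the expected order.

1. Run a random walk from the pooled targets to convergence, with restart probability 0.5.
2. Keep non-seed genes above the elbow of the ranked probabilities.
3. Score disease and liver enrichment separately, expecting flagged pairs to rank higher for liver injury.
4. Compare groups by rank-sum tests in both directions, since any heart or nerve toxicity sets you add may remain reversed.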